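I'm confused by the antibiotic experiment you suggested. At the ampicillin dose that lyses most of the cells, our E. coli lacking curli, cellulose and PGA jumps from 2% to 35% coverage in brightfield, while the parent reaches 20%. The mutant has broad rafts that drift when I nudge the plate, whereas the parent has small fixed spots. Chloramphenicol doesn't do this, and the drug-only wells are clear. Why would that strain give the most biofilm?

It probably isn't making biofilm. The rafts are most likely cells and debris clumped by DNA and other polymers released during lysis, which needs no matrix but still counts as coverage in brightfield. Their drifting shows that they aren't attached, and chloramphenicol fits because it stops growth without much lysis. The clear drug-only wells argue against precipitate. Coverage alone is a misleading readout at a lytic dose, and the experiment needed an attachment check.

The mutant may score higher because its unanchored cells and debris spread into thin sheets, while the parent's matrix keeps material in compact spots. It may also lyse more. Either way, greater area need not mean greater biomass.

I'd repeat it with both strains, untreated controls and at least three wells per condition:

1. Image, wash gently two or three times with PBS, and image the same fields again. This is the quickest test. I'd expect the mutant to fall towards baseline while the parent's spots remain.
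2. Treat parallel unwashed wells with DNase I at about 100 µg/ml for 30 to 60 minutes at 37 °C, with magnesium and calcium present, alongside a buffer-only control. Dispersal supports a DNA scaffold, although it can also occur in real biofilms.
3. If the rafts persist, examine them at high magnification with SYTO 9 and propidium iodide. Ghosts and diffuse DNA staining indicate debris. Long intact cells suggest tangled filaments, another effect of ampicillin and the next likeliest explanation.
4. Scrape and disperse the washed surface material and plate it for viable counts. Crystal violet alone won't settle this because it also stains dead material.

For unwashed images, let the ampicillin-treated mutant define what to exclude. Choose a maximum object area that rejects its rafts but keeps the parent's largest spots, and apply it to every well. Check on separate wells that the mutant scores near zero, and confirm the ranking by washing. If the sizes overlap, use a matrix stain instead.

For the next experiment, use a twofold series from about one sixteenth of each strain's MIC up to the MIC, track OD600, and score only what survives washing. Report the present 35% as total coverage including unattached material, with the rafts listed separately, and check the parent's 20% the same way. I'd only pursue another adhesin if the mutant leaves a viable, firmly attached population.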